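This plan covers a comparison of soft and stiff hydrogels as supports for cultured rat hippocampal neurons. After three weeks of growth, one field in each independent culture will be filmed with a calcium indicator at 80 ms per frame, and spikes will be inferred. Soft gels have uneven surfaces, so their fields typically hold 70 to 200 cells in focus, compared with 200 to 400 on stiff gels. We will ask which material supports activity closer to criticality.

The number of cells analysed will be equalised before materials are compared. A camera tracks the same few cells and merges their spikes within each exposure, which biases the branching parameter m downward even under multistep regression. Whole-field estimates could therefore penalise soft gels for having fewer cells in focus.

For each stationary culture, we will sample cells at random, many times at each of several sizes. Their summed activity A(t) will yield slopes r_k of A(t+k) on A(t), fitted with r_k = b·m^k over one lag window lasting several decay times.

Plots of m against sample size, coded to conceal the gel, will determine a shared count on the level portion. We anticipate 125 or more, but support for that number is limited to one model. Cultures below it will be omitted and counted by material. We will not shrink all samples to fit the sparsest field, since the error also depends on true m.

Each culture's average is a probable lower bound. Because equalising is untested, conclusions must also hold at alternative counts.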